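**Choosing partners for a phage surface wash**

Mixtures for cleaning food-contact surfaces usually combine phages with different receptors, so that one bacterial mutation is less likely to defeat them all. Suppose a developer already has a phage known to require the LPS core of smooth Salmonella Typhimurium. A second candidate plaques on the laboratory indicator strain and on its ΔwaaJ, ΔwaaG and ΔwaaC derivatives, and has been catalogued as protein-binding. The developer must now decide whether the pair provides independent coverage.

The decision rests on the catalogue entry, which these data do not establish. All three deletions remove O-antigen together with part of the core. A phage that needs a core sugar on smooth cells may infect such rough cells through an uncovered protein. The two partners could therefore depend on the very same sugar on the bacteria they are meant to control.

The decisive test uses a host with an altered core and intact O-antigen.

1. Delete waaB in the indicator strain to remove the branch galactose, Gal II, and prepare a complemented strain.
2. Silver-stain the LPS. Proceed only if the ladder resembles wild type, since sparse O-antigen may leave proteins accessible.
3. Include ΔwaaL, which is rough with a complete core, and retain ΔwaaG.
4. Titre each phage separately. Divide titres on the smooth derivatives and ΔwaaL by the wild-type titre, and divide the ΔwaaG titre by the ΔwaaL titre.
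5. Determine adsorption even where plaques form, using 1 − (supernatant titre / cell-free control titre). Try 0.01 phage per cell for 20 minutes, then refine this with a wild-type time course.

If both phages fail on ΔwaaB and recover on complementation, they share a requirement, and another partner should be sought. If the candidate still infects, only Gal II has been excluded, and the protein label remains unproven.

A resistant ΔwaaL strain indicates a need for O-antigen and makes truncations uninformative, while an unusually sensitive one indicates an O-antigen barrier. Poor adsorption with normal plaquing on ΔwaaG suggests that the core merely assists attachment to rough cells.

Before finalising the mixture, delete suspected protein receptors in smooth and rough backgrounds. Check Gal II binding with purified LPS, expecting wild-type and complemented preparations, but not ΔwaaB preparations, to block adsorption. The frequency of such route switching is unknown, so test each candidate individually.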